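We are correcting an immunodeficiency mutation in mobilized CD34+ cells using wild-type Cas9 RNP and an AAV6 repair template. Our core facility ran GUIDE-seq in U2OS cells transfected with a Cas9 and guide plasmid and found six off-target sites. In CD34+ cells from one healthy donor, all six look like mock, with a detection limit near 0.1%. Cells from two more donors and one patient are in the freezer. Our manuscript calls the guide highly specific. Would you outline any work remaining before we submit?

The main job is to sequence computationally predicted sites in your CD34+ cells. Sustained plasmid expression generally produces more off-target editing than RNP, but that does not make the U2OS list complete. Rare breaks can go untagged, and sites can change rank, possibly through differences in chromatin, repair and delivery. All six hits can be clean while an unlisted site is measurably edited.

1. **Search the genome.** Use COSMID or a similar homology tool, starting with up to three mismatches in the 19 PAM-proximal bases.
2. **Merge the output with your six hits.** Expect dozens of loci. Retain predictions even if they show neither tags nor indels in U2OS, since filtering on that line would restore the blind spot.
3. **Deep-sequence the entire panel in CD34+ cells.** Use the nuclease, dose and delivery intended for treatment. Set each site's background from donor-matched controls, because real editing may amount to only a few tenths of a percent.
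4. **Confirm weak signals.** Repeat those measurements in your other donors and, if material allows, the patient.
5. **If any site is edited, try high-fidelity Cas9.** Resequence the affected loci, and verify that on-target indels, template integration and viability hold up. Do not count on a shortened guide, which may help at one site and not another.
6. **Report the scope.** Say how candidates were nominated, how many were tested with each nuclease, and what the detection limit was.

For now, the manuscript can say that six GUIDE-seq sites lacked detectable indels in one donor, and that other sites could be edited above that limit.

The evidence behind this advice is narrow. It does not establish how often misses happen or that prediction generally beats GUIDE-seq, and any high-fidelity benefit needs confirming in your hands. Even the merged panel is not exhaustive, and short amplicons will miss large deletions and rearrangements.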